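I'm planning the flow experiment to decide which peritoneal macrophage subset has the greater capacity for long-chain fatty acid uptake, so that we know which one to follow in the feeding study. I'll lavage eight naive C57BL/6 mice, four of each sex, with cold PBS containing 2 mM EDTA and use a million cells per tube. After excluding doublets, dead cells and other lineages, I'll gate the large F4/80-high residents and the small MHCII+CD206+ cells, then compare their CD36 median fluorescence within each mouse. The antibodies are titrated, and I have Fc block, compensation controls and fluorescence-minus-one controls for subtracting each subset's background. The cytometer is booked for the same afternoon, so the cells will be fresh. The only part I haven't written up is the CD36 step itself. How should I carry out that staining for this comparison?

An antibody added to intact, cold cells will see only the CD36 that is on the surface at that moment. Macrophages also hold CD36 in internal vesicles, from which it can be recruited, and your two subsets need not divide it the same way. One could look dimmer while holding a larger reserve. Since you are asking about capacity, and feeding may shift that distribution, a routine surface stain could send you after the wrong subset.

Much else is already covered. Cold lavage avoids enzymatic damage to the epitope, and same-day acquisition limits changes in storage. Fc block reduces receptor-mediated binding, your fluorescence-minus-one controls account for the residents' higher autofluorescence, and comparing within each mouse removes much of the variation between animals. None of that makes the internal protein visible, though.

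So I would split each lavage into matched surface and total tubes. Give both the viability dye, Fc block and your gating antibodies on ice, along with CD36, then wash and fix them identically. Leave the surface tube unpermeabilized. Permeabilize the other with saponin and stain again with the same CD36 conjugate, keeping saponin in the washes. Compare the background-subtracted medians between subsets separately for each condition. I wouldn't subtract surface from total to get an exact internal amount, because staining efficiency differs between the two.

Permeabilization changes both background and binding, so your present titration and controls won't carry over. Check on spare cells that the clone recognizes fixed CD36, retitrate it, and give the total tube its own fluorescence-minus-one control.

I am confident this gives a fairer account of CD36, although I can't predict whether it will change the ranking. It still won't establish uptake, because the large residents may carry more simply through size, and fatty acids also enter by other routes. Before choosing your subset, give a live aliquot a short pulse of albumin-bound BODIPY C16 at 37 °C, alongside an ice-cold control, pooling mice of the same sex if cells are short. If the uptake and staining rankings disagree, follow the uptake.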